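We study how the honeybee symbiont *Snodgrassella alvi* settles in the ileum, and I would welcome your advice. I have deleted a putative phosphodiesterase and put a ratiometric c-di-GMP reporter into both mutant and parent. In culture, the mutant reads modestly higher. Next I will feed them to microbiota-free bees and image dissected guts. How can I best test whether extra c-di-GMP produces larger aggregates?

First build a mutant and parent carrying only constitutive GFP. Your mutant induces the reporter more, and a reporter can break up host aggregates even when its culture signal looks modest. You could miss a real enlargement and get an invalid ratio too.

Feed the four versions to separate bees at equal doses and dissect at one time point. Favor the GFP groups in numbers, and use them for all areas and counts, keeping the zeros.

Starting with the mutant, check reporter against GFP for aggregate area, number and compactness. This matters because the effect has only narrow, qualitative support and may not apply to your construct. Resolve discrepancies with constitutive mCherry.

If a strain matches, segment on the constitutive channel and compute (responsive − background)/(constitutive − background). Otherwise, declare its gut level not reliably measurable and offer culture and feeding-solution readings as indirect support. Disruption itself does not prove high c-di-GMP.

Finally, test causation by expressing a heterologous phosphodiesterase in the GFP mutant and looking for parental morphology, alongside an empty-vector control.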